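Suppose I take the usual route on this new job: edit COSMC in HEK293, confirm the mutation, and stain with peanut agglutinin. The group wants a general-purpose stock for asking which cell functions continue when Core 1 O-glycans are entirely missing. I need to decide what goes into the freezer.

That route would leave me with dimly stained cells, and I'd be wrong to wave the signal away as sticky lectin. In this line it is sustained by COSMC2, despite that gene's old reputation as a pseudogene. Its product is thought to chaperone the synthase just well enough to make some Core 1. A confirmed COSMC mutation therefore can't justify writing "Core 1-free" on the vials.

Since traces matter to the group, I'll go after the enzyme directly. I'll knock out C1GALT1, verify all alleles, check the staining after neuraminidase, and bank that clone.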